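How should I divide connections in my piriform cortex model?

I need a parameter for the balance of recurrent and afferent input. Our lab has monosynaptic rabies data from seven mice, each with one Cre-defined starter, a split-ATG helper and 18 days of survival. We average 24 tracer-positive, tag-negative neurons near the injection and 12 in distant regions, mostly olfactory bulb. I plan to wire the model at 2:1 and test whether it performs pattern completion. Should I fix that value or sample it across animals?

With just one starter, your 24 local cells are few enough that direct tracer entry could explain many of them. Even split-ATG helpers can leak TVA without Cre, producing tag-negative cells around the injection. That inflates precisely the recurrence your pattern completion depends on, and sampling across animals preserves the bias.

First run several no-Cre mice with identical batches, doses, coordinates and sampling, also surviving 18 days because labelled cells accumulate. Check that they have no distant labelling, then count their local cells, B.

Your parameter becomes (24 − mean B)/12. If B averaged 12, for instance, 2:1 would become 1:1. Bootstrap both groups of mice and simulate across that interval, avoiding logs because corrected values can be zero or negative.

Next subtract the highest control count from each mouse's local count, divide by its unchanged distant count, and rerun the model, treating negative values as no demonstrable recurrence. If pattern completion disappears, these data do not establish it. Vary the parameter more widely too, since tracing captures a small, possibly biased fraction of inputs.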